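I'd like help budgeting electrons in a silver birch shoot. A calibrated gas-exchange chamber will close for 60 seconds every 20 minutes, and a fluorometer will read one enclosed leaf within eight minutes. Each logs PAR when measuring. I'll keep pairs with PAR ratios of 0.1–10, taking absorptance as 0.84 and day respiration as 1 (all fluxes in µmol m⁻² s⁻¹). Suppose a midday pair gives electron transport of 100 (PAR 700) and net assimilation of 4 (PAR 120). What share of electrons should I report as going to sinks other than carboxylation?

At face value, gross assimilation is 4 + 1 = 5, which at four electrons per CO₂ uses 20 of your 100 electrons and leaves 80% for other sinks.

That subtraction requires both readings to describe the same light. A small mismatch, or one with both readings above saturation, would matter little. Here the fluorometer saw 5.8 times as much light, and PAR 120 is on the steep part of the response curve.

With half the absorbed light reaching photosystem II, PAR 120 could support at most 120 × 0.84 × 0.5 × 0.83, or about 42, even at maximum quantum yield. A flux of 100 was therefore impossible at the light logged during closure. A plausible yield of 0.6–0.7 would give roughly 30–35, leaving about 35–45% for other sinks, though that is only an illustration. Averaging won't reliably remove such errors, because the share is nonlinear in the two fluxes.

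Your filter admits tenfold differences, and even twofold is too much when light is limiting. Keep pairs whose PAR agrees within roughly 10–20% under steady light, or trigger the fluorometer during closure, and check that the leaf's exposure represents the shoot's.

Report no share from this pair. The 80% is heavily inflated by the change in light between readings.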